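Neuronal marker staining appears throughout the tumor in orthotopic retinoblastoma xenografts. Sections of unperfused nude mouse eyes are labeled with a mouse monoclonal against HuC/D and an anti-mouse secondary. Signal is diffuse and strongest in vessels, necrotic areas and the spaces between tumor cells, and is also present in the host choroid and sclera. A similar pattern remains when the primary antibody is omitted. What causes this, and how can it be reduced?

The anti-mouse secondary is almost certainly detecting endogenous mouse immunoglobulin. Nude mice still make antibodies, which fill unperfused vessels and leak into tumor and necrotic tissue, matching both your pattern and the no-primary result.

These are the fixes, in order of preference:

1. Switch to a rabbit anti-HuC/D with an anti-rabbit secondary cross-adsorbed against mouse, which avoids the problem.

2. Keep the monoclonal, but use it directly conjugated or precomplexed with labeled Fab fragments. The signal may be weaker.

3. Use a mouse-on-mouse kit, or block with unconjugated anti-mouse Fab at about 0.1 mg/mL for one to two hours, washing before the primary. Ordinary serum blocking will not work. A secondary specific to the primary's subclass (IgG2b for clone 16A11) reduces background further.

4. Perfuse future animals with PBS before fixation. This clears vessels, although leaked immunoglobulin remains.

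On the next run, include a section with neither antibody. Any signal there indicates autofluorescence or, with HRP and substrate, endogenous peroxidase. Use a far-red fluorophore for the former, or 3% hydrogen peroxide for ten minutes for the latter.

Repeat the no-primary control too, and use surviving host retina as an internal positive control. Ganglion and amacrine cell bodies should stain while the sclera stays blank. Only then score the tumor, counting cellular staining in viable areas.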